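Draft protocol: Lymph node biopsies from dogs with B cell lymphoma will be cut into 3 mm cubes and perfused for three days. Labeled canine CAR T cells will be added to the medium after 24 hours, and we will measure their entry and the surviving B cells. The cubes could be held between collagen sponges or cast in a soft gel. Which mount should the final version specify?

Comments: The mount must let one population in while keeping another, only weakly attached, from getting out. An open support looks attractive for access, but the channels that admit moving fluid also give unfastened cells an exit.

Here the cells at risk are the lymphoma cells you intend to count. Their escape could be scored as killing, or could empty the controls enough to obscure real killing.

With human lymphoid tissue, sponges allow such losses, probably because lymphocytes have little anchorage, and 0.5% agarose gives better retention and viability. The apparent cost in access is also smaller than pore size predicts, since a few human CAR T cells enter and measurably reduce B cells in two days. Agarose is thus the better starting choice, although both points need confirming in canine tumours.

1. Cast four cubes in 300 µL of 0.5% agarose at 40 °C, without sponges, and perfuse at 1 mL/min in 10 mL of medium.
2. For the first biopsies, compare both mounts without T cells, measuring viability and the share of recovered cells left in the tissue.
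3. In other embedded cultures, add CAR or untransduced cells at one per B cell, leaving the gel intact.
4. After 48 hours, section two cubes for entry and dissociate two for killing. Specify agarose if it preserves the tissue better and labeled cells appear inside.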